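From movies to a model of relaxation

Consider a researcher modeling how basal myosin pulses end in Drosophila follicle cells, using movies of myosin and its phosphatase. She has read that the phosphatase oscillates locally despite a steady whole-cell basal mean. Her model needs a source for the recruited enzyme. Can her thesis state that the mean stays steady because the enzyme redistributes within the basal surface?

She can present that only as the leading explanation, since a modest draw on the cytoplasm could also leave the mean steady. The oscillation itself needs no qualification: phosphatase at the patch follows myosin by about a minute, and whole-cell averaging conceals it.

The mean cannot distinguish these sources. She should outline the myosin patch and integrate phosphatase intensity inside it and over the remaining basal area throughout each pulse. Unless the outside loses approximately what the inside gains, she should write "local enrichment" and treat her model's source as an assumption.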